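Anyone staining fixed leaf cells would expect the proteins to stay where they were. However, the detergent that admits antibodies can extract ARP2/3, a complex that organises actin, probably because aldehydes tether it too slowly or incompletely. An extra crosslinker retains it. The wider point is that clearing an obstacle can also clear away something the measurement needs.

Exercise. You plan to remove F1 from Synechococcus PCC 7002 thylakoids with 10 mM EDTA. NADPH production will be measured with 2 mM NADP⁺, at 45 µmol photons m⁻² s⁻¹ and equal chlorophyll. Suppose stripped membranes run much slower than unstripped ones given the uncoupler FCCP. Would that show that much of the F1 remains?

Solution. Only one sample undergoes extraction, so only that sample risks losing other poorly anchored components. EDTA stands in for the detergent, F1 for the obstacle, and the phycobilisome antennae for ARP2/3. Fully uncoupled membranes could be slow for want of light, and be mistaken for incompletely stripped ones. Crosslinking is a poor remedy here, since it might secure F1 too.

In Synechocystis, EDTA is known to remove both complexes. Dim-light rates gain only about 35%, but roughly double, matching FCCP, when antennae are resupplied. Test whether this strain behaves likewise. Blot for F1 and phycobiliproteins, and incubate both preparations with purified phycobilisomes for 20 minutes in darkness before pelleting. Begin at 18 µg phycocyanin per 5 µg chlorophyll and increase until rates level off. Only a shortfall that persists then suggests incomplete stripping or other damage.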